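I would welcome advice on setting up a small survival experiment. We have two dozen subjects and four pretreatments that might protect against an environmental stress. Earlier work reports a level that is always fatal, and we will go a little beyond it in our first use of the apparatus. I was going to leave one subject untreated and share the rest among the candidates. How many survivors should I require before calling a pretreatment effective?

No survivor count is dependable with that layout, because you do not yet know untreated survival. "Always fatal" may describe one subject, and a slightly stronger stress can still leave plenty alive.

Check how many untreated subjects the authors exposed near your level. For n deaths out of n, the one-sided 95% upper bound on survival is 1 − 0.05^(1/n), so three deaths still permit 63%. Your apparatus adds uncertainty that only your own untreated runs can resolve.

The change that matters most is to test one candidate, randomizing twelve subjects to it and twelve to control. Expect to detect only a large benefit. Each group needs about 16p(1 − p)/d² + 2/d subjects for 80% power at two-sided 5% significance, where p averages the two survival rates and d is their difference. Twelve suffices for 90% against 20%, but 90% against 50% needs about 26.

Expose the groups together, apply Fisher's exact test, and report both counts even if inconclusive. Assess prespecified injury measures in both, since apparent recovery can conceal harm.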